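A neuroscientist sorting mouse midbrain with the Pitx3-eGFP reporter would naturally assume that every green cell makes dopamine. Yet the reporter also labels neurons with little or no dopamine machinery, and sorting adult tissue enriches them, probably because they survive better. A tube can be uniformly labelled and still be mixed, because markers often reach beyond the cells that made them famous.

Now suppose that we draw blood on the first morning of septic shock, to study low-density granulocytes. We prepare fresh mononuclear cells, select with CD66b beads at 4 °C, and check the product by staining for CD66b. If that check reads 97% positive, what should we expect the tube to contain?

Once again, the label that chooses the cells also certifies them, so any other population bearing it passes twice. Our green is CD66b, and 97% may overstate the granulocytes. The neurons can't tell us who else is present, or whether isolation favours them. That takes knowledge of blood.

In sepsis, this selection can capture CD66b-low CD14⁺CD15⁻ monocytic cells together with CD66b-high granulocytic cells. Be prepared for both, in proportions that the thin evidence doesn't let us predict.

So stain every preparation, before and after selection, for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Leave monocytes inside your scatter gate, plot CD66b against CD14 on live singlets, and report the granulocytic and monocytic percentages for each patient.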